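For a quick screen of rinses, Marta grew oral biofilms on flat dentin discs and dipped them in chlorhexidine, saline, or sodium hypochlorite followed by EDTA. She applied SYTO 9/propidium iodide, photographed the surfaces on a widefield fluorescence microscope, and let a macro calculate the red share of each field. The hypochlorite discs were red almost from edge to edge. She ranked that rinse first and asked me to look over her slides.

The ranking is premature, because the discs themselves may be supplying the red. Hypochlorite attacks dentin collagen, especially when paired with EDTA, and the eroded surface can stain red-orange without a single cell on it. Her macro would credit this as killing in just the group she placed first. Subtracting the saline value would miss it, since saline causes no such erosion.

I asked Marta to take sterile discs through every complete rinse, stain them, and photograph them at her original exposure and gain. Support for this effect is limited and largely qualitative, so those discs are how she learns its size in her hands. She should then use high magnification to score only distinct bacteria, confirming that her rule finds next to none on the sterile discs. If widefield images cannot separate cells from matrix, she should describe the fluorescence as confounded and rank the rinses by colony counts, which the staining cannot affect. New discs should be prepared without any hypochlorite, so that the other groups stay free of this background.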